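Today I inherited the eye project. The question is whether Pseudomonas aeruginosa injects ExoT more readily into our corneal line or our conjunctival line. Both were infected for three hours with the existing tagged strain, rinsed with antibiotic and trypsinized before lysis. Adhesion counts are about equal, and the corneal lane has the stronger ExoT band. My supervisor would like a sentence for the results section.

Before writing "injected," I need to know where the bacteria ended up. Pseudomonas stays mostly outside cells, yet one line may engulf several times more than another. ExoT inside those bacteria, or released by them, survives trypsin too. Adhesion counts lump both locations together, so normalizing to them settles nothing.

I will set up slides at the same dose in the same medium, stopping at three hours and also before rounding begins. A green surface antibody goes on first. After fixation and permeabilization, I will stain all bacteria red, and also stain the tag and actin. Red-only bacteria are inside. I will score roughly 150 cells per condition over independent infections.

Next come three corneal-to-conjunctival ratios, for the band, internal bacteria per cell and external bacteria per cell. If the first two agree, my sentence will report more cell-associated ExoT alongside more internalization, although extra injection would remain possible. If uptake is slight or alike in both lines, I can reasonably attribute the difference to injection.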